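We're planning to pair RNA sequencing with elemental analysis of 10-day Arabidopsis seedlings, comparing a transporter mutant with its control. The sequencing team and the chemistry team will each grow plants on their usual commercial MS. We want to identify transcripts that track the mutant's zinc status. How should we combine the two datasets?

Write the mutant-to-control expression ratio as E(a) and the zinc ratio as Z(b), where a and b are the media's citrate levels. Pairing them assumes Z(a) = Z(b). That can fail, because citrate, besides lowering iron, can reveal a mutant zinc deficit otherwise unclear at day 10. One premix reportedly supplies 50 µM.

Therefore inspect both formulations, counting ferric citrate. If neither contains citrate, keep them. If it is present or undisclosed, you can set a = b by making MS from individual salts with 0, 50 and 100 µM citrate. Take both measurements on each medium, and pair them within treatments.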